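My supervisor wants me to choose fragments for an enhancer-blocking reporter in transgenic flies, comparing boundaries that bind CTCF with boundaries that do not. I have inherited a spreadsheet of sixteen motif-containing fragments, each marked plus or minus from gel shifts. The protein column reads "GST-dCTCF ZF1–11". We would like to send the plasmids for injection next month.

The whole comparison rests on those minus signs, and they came from the zinc fingers alone. That domain can leave a true Drosophila CTCF site unshifted. If such a fragment blocked my enhancer, I might announce a CTCF-independent boundary that actually binds CTCF.

So I am relabelling every minus as unresolved and rescreening before choosing anything. I will express GST fused to all of CTCF, which E. coli can supply in working form, and verify that the approximately 120 kDa fusion is whole. Each motif, on a 150–250 bp probe, gets a protein series beginning near 0.2 µg. Controls will be a proven site, unrelated DNA and the tag alone.

Fragments that now shift with clean controls join the binding group. Only those unmoved across a series that shifts the proven site qualify for the other group. I cannot predict how many will switch, as there is no dependable miss rate.

Before attributing reporter behaviour to CTCF, I will also need ChIP, since even a strong site in vitro may be vacant in flies.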